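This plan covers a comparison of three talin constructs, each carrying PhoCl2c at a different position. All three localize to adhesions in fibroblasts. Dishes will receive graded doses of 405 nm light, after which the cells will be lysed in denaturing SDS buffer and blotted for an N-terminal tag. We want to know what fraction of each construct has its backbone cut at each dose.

Ordinary band quantification is appropriate. PhoCl2c becomes a concern when an experiment needs loaded fragments to separate quickly in living cells, which would favor AsLOV2-Zdk2. Here the endpoint is backbone cleavage, and denaturation separates the cut pieces regardless of whether they had parted in the cell.

For each lane, we will divide the cleaved signal by the sum of cleaved and full-length signals, using unsaturated exposures. We will plot that fraction against dose alongside unlit and noncleavable controls, and report it as cleavage efficiency.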